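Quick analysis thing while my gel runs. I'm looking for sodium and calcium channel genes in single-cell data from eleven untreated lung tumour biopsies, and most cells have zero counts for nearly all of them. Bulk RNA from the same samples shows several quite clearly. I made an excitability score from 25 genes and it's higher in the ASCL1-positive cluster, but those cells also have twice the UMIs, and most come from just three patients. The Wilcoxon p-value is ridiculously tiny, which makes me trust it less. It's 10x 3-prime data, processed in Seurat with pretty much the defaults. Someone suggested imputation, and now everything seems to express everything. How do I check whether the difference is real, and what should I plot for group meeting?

Compare depth-matched cells within each patient, using unimputed counts. Depth and patient identity could each explain your result, and the Wilcoxon p-value is tiny because it treats cells as independent replicates. Zeros are normal for channel genes in 10x data, and imputation can manufacture co-expression.

- Downsample to equal UMIs per cell and rescore. Compare the difference against about 1,000 random, expression-matched sets of 25 genes.
- Compare ASCL1-positive cells with other malignant cells after removing doublets, since immune and stromal comparators mostly reveal lineage.
- Sum raw counts by patient and group, requiring roughly 20 cells in each, then run edgeR with patient and group in the design. If few patients have both groups, treat the comparison as descriptive.
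- Drop each patient and each gene in turn to see whether one drives the result.

For group meeting, lead with paired scores per patient, before and after downsampling. Add score against log UMIs, coloured by cluster, and a pseudobulk gene heatmap. Plotting the bulk score against ASCL1 across all eleven biopsies gives a useful cross-check, although tumour purity affects it.

If all three main patients agree after matching, call it suggestive enrichment of channel transcripts. Three pairs cannot reach significance in a paired Wilcoxon test, so show effect sizes.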